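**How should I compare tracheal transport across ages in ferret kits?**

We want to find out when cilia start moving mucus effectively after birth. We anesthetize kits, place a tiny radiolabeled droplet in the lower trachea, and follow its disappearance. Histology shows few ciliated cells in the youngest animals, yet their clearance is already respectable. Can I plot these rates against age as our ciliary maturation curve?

**Best answer:** Not yet, because quiet breathing itself carries tracer mouthward, especially where cilia are scarce. That contribution shrinks once cilia take over, so no single baseline corrects every age.

Deliver the droplet immediately after euthanasia, with the kit level and at 37°C, and start recording straight away. Plot the early slope of percent cleared against age. Ciliary transport should persist, while airflow transport stops.

Findings differ among labs, and this approach rests mainly on mice. Check that older, well-ciliated ferrets retain near-live clearance and that tracheas without working cilia clear next to nothing.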